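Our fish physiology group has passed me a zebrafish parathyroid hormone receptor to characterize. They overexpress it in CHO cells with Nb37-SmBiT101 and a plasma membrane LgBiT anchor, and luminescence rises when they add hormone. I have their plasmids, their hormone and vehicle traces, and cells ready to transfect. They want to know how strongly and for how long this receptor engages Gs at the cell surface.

I could subtract vehicle and call the rest Gs, but Nb37 also responds to Gq/11 activation. If this receptor couples to both families, I would overstate Gs, probably most at the early peak, since the surface Gq/11 signal tends to be fast and brief. Vehicle and receptor-free wells would miss this because both components need an activated receptor. I need a new run that measures what remains with Gq/11 blocked.

1. About 24 hours after transfection, I will wash and lift the cells, then pellet them at 500 × g for 3 minutes.
2. I will resuspend them in 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂, with 5 µM coelenterazine-h.
3. **Half will get the Gq/11 inhibitor YM-254890 at 1 µM**, and half will get matched 0.1% DMSO.
4. I will dispense 100 µL per well into white plates and incubate for **30 minutes at 37°C, leaving the inhibitor in for the entire assay**.
5. I will read a 5-minute baseline at 30-second intervals, add hormone or vehicle to wells from each half, and read for 30 minutes.
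6. I will divide each well's luminescence, L, by its mean baseline, L₀. For each half, ΔLum = mean(L/L₀, hormone) − mean(L/L₀, vehicle).

The inhibited ΔLum is the Gs time course they want. DMSO minus inhibitor estimates the Gq/11 part, although crosstalk could make that inexact. I will compare whole curves before integrating, and drop the inhibitor only if they match.

The evidence for this approach is limited to two overexpressed receptors in HEK293 cells at high agonist doses, so I should check it in our system. A p63RhoGEF recruitment sensor will tell me whether the fish receptor activates Gq/11 and whether the block works.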